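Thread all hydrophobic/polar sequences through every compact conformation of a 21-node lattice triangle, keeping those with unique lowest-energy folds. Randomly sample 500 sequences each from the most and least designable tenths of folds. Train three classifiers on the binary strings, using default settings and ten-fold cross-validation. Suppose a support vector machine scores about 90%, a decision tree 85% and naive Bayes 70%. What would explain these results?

Let's first ask whether the procedure could separate any two piles of binary strings. We have 1,000 examples with 21 features, and each is scored while held out. With meaningless labels we would expect 50%, with a standard error of roughly 1.6 points. Even 70% is more than ten standard errors above that. A flexible model can memorise its training set, but that does not help it on unrelated test strings, so this explanation falls far short.

Next we can ask whether we run out of distinct examples. There are about two million sequences, but only some fold uniquely, and the least designable folds contribute very few each. That pool could be small, although sampling without replacement prevents exact repeats. Reversed strings and close relatives from one fold could still straddle training and test sets. However, a 21-node triangle has very roughly tens of thousands of compact paths, so each tenth plausibly holds hundreds of folds or more, leaving only a few sampled sequences per fold. Relatives may add some accuracy, but they are unlikely to supply 40 points. Holding out whole folds would matter if we claimed the same accuracy on unseen structures.

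Now we can look for a physical signal. The triangle has six interior sites, twelve edge sites and three corners, and every compact fold has 25 non-bonded contacts. A sequence selects one fold by placing its hydrophobic residues where they make the best contacts, so the classes can differ in both composition and pattern. Those constraints correlate the positions. Naive Bayes treats each position separately, a tree captures combinations but halves its data at roughly every split, and a support vector machine weighs all positions jointly, even with a linear kernel.

We should read the scores as real sequence information about designability class in this lattice model. The ordering most likely reflects correlated information spread across several positions, which the support vector machine uses best and naive Bayes partly misses.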